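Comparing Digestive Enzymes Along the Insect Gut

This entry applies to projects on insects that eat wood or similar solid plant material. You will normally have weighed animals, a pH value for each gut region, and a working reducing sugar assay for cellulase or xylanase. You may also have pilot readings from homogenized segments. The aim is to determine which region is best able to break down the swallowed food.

Solid food stays in the lumen, probably beyond the reach of wall enzymes. Counting those enzymes can falsely favor the midgut.

1. Open each segment and any peritrophic membrane in cold buffer before homogenizing, because mixing is irreversible.
2. Rinse out the contents without scraping, so epithelial enzymes stay behind.
3. Assay wall and contents separately, extracting the particles too, because they bind enzymes.
4. Rank regions by total luminal activity per gram of insect, since that activity meets the food.
5. Check each region's luminal share, because species differ and few have been examined.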